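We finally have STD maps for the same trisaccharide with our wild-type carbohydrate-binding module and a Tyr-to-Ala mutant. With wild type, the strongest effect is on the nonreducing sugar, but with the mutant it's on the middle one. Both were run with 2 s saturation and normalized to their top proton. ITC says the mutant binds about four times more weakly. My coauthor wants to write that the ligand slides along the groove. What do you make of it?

I wouldn't claim sliding yet. The maps suggest a changed environment around the ligand, but there are simpler explanations:

- The likeliest is that you removed a source of saturation. If the tyrosine stacked against the nonreducing sugar, that sugar would lose STD without moving, especially with aromatic irradiation. Normalization then promotes the middle sugar to 100%.
- A single 2 s point mixes proximity with relaxation and exchange kinetics, and the mutation may have changed the off-rate.
- Exchange broadening may hide a contact in one protein. Tyrosine stacking could shift and broaden the middle sugar enough to erase its STD with wild type only.
- The terminal sugar may have become more mobile while the others stay put.

The fourfold affinity loss is only about 0.8 kcal/mol, which fits a lost contact with or without sliding.

Start by overlaying each unfiltered off-resonance spectrum with the free sugar's. If particular protons broaden severely, count them as probably involved, drop that protein's percentages, and compare broadening and STD qualitatively.

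Otherwise, compare the unnormalized STD values, allowing for occupancy using your ITC constants. If the terminal sugar drops while the other two keep their relative pattern, local contact loss is the best reading. Then record build-ups from 0.5 to 4 s at matched occupancy and compare initial slopes, using both aliphatic and aromatic irradiation.

To establish a register shift, you'd want a mutant complex structure, intermolecular NOEs, or at least supporting HSQC titrations showing the ligand perturbing a different subsite.

If the line shapes pass, you could write: "The substitution alters the relative STD pattern, consistent with reduced contact at the nonreducing residue, although a change in binding register cannot be excluded."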